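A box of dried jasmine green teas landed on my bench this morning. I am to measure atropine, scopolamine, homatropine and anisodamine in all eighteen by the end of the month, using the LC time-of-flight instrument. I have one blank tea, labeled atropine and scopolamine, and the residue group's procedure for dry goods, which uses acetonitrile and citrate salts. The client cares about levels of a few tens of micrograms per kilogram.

The residue procedure will have me wet the powder, but where would my analytes go? A base's neutral fraction is 1/(1 + 10^(pKa − pH)). At pH 5.5, scopolamine, with a pKa near 7.6, is under 1% neutral. Atropine, near 9.8, is far lower still. They would probably sit in the water layer that I throw away, and water might pull out more suppressing compounds too. I should expect markedly weaker peaks from wetting, so I will start dry.

I will put the labeled standards on 2.5 g of powder, add 20 mL of plain acetonitrile, vortex for one minute and shake for half an hour. The shaking should help three of my targets, though I cannot count on it for anisodamine.

Next comes about 1.6 g of salts, a quarter of the usual dose, made of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate at 4:1:1:0.5. After another minute of vortexing, I will centrifuge for five minutes at about 3,600 × g. I will clean 6 mL with 150 mg of primary secondary amine and 900 mg of magnesium sulfate and centrifuge again. Then I will evaporate 5 mL under nitrogen at 40 °C, redissolve in 250 µL of methanol and filter.

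How sure am I? The evidence is slight, and scented tea could behave differently. I need wet and dry versions of my blank at the same acetonitrile volume, each spiked before extraction (A) or after it (B), plus a matching solvent standard (C). A/B tells me what I recover, and B/C tells me about suppression. I must use raw areas, since corrected values could flatter both versions. Water goes back in only if these numbers favor it.

Finally, spikes may extract more easily than alkaloids within plant tissue. I will order contaminated reference material and compare my preparation with acidified aqueous methanol before reporting.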